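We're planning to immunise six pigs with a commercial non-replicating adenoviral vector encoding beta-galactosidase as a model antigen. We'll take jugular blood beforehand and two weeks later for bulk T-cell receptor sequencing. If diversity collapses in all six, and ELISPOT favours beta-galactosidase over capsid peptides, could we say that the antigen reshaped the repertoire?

Your reference samples have seen neither the cargo nor its vehicle. Vehicles can act by themselves, making cargo look more potent than it is. A prime editor, for instance, can lower a reporter's protein just by being targeted to the gene, without writing any edit.

Your pigs might similarly respond to the vector preparation, and you'd count those clones towards beta-galactosidase. ELISPOT can't exclude that, since it samples only selected peptides and one cytokine.

In mice, empty lentiviral vector can shrink diversity about as much as vaccine, around tenfold, despite lopsided ELISPOT results. That's slim evidence for pigs, so check. Sequence pigs given empty vector, matching production, dose, route, schedule and read depth. Compare diversity changes, plus V/J usage and clones above 1%, which may be more telling, and claim only the differences between groups.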